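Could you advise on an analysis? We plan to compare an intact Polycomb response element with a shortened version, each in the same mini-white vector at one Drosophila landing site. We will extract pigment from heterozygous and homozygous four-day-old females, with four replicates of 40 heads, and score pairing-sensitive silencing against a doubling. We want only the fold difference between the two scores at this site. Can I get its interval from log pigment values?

Your doubling is an assumed constant, and a mistaken constant normally distorts whatever is calculated from it. Mini-white without any element can rise much more than twofold in homozygotes, depending on the site, so an individual score calculated this way may understate silencing.

To affect your answer, though, that error would have to survive dividing one score by the other. Each score is the line's heterozygote/homozygote ratio over the baseline ratio. Your constructs share a vector and a site, and hence a baseline, which cancels whatever its value.

Go ahead with the logs. For each construct, subtract mean log homozygote pigment from mean log heterozygote pigment. Take the difference between constructs, build its interval from the uncertainty in all four means, and back-transform to report the fold difference.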